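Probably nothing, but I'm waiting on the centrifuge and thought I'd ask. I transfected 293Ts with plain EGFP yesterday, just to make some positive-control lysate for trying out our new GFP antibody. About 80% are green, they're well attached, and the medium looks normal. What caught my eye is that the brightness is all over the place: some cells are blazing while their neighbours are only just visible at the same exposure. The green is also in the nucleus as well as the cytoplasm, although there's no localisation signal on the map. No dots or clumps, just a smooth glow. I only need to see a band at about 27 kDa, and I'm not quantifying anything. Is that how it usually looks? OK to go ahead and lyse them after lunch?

Yes, that's just how it usually looks, so go ahead and lyse after lunch. Cells take up very different amounts of plasmid in a transient transfection, hence the range of brightness. EGFP is also small enough to diffuse through nuclear pores, so it fills both compartments without a localisation signal.

For one well of a six-well plate, rinse gently with cold PBS, since 293Ts lift easily, and add about 200 µl RIPA with protease inhibitors. Leave it on ice for 15 to 20 minutes, spin at top speed for 10 minutes at 4°C, and keep the supernatant, which may be visibly green. Heat it in sample buffer at 95°C for five minutes, because GFP that stays folded can run at the wrong size.

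You'll have a lot of EGFP, so 2 to 5 µg of total protein should be plenty, starting with a short exposure. Run untransfected lysate alongside if you have some, to show that the band is specific, and freeze the rest in small aliquots for future blots.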